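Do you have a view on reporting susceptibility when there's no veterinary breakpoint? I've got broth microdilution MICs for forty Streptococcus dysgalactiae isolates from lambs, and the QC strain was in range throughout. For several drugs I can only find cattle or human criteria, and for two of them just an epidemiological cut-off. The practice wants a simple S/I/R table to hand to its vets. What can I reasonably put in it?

I'd give them a simple table, but reserve unqualified S/I/R for drugs with a breakpoint that applies to sheep, which may mean none. Your QC supports the MICs, but it can't make a borrowed breakpoint predict cure in a lamb.

For each drug, list the MIC range, MIC50, MIC90, percentage in each category and source of the criteria. Where you use cattle or human values, label the result as extrapolated, for example "S (cattle criteria)". Prefer cattle criteria for streptococci with comparable systemic dosing. Avoid intramammary mastitis breakpoints, which reflect concentrations in milk, and use human beta-haemolytic streptococcal criteria instead. Check that your method matches the standard you quote. CLSI VET09 gives guidance on this sort of extrapolation.

For the two drugs with only an epidemiological cut-off, report wild type or non-wild type. You can explain these as "no acquired resistance detected" and "acquired resistance likely", but don't convert them to S and R, because a wild-type isolate may still be untreatable at normal doses.

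Add a footnote such as "No sheep breakpoints are available, so these categories are a guide and may not predict clinical response." State how many flocks contributed, too, as forty isolates from a few farms may be only a few strains. Penicillin resistance would be very unusual in this species, so recheck the identity and MIC before reporting any.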